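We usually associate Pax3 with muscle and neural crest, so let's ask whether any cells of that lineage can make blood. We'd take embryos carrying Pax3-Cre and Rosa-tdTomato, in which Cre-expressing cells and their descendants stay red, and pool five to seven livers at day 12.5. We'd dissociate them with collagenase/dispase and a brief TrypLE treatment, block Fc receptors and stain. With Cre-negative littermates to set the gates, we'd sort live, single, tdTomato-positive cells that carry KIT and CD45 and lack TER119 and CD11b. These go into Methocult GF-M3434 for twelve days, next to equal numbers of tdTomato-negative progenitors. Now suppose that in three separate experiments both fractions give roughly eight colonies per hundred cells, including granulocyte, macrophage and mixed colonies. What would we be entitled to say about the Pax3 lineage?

Suppose first that unlabelled progenitors slipped into our red tube. They make eight colonies per hundred cells, so 5% contamination would contribute only about 0.4 per hundred. To explain all eight, nearly the whole fraction would have to be contaminants, or the strays would have to be far more clonogenic than their source population. Neither is plausible across three singlet-gated sorts. Seeing red fluorescence throughout the colonies would confirm this directly, and would also exclude cells that merely carried red debris.

Next, what does red mean? It records Cre activity at some point in a cell's ancestry, and Pax3 is expressed early and in several tissues. That limits what we can say about origin, but leaves the colony result intact. Germline recombination would turn the whole embryo red, which we would readily notice.

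So we can say that the Pax3-Cre-labelled lineage in day 12.5 liver includes blood progenitors with granulocyte, macrophage and mixed-colony potential, about as clonogenic in culture as their unlabelled counterparts. We haven't shown that they come from muscle or neural crest, still express Pax3, or contribute substantially to blood in vivo. Calling them stem cells would require long-term reconstitution after transplantation.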